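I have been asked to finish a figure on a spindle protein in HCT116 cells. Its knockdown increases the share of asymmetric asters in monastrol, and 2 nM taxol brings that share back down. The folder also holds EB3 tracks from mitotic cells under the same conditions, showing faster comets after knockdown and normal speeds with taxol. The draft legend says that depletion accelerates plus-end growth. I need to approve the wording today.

Would I trust that sentence from the asters alone? No, because losing an assembly promoter can also give asymmetry that taxol corrects. But I have mitotic comet speeds, so the direction has been measured independently, and the usual reading stands. I will put the speeds first, show the asters as supporting evidence, and approve the legend. Labs report mixed results on how well shape follows speed, so the link may not hold everywhere. I can check ours simply by lining up the two panels, condition by condition.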